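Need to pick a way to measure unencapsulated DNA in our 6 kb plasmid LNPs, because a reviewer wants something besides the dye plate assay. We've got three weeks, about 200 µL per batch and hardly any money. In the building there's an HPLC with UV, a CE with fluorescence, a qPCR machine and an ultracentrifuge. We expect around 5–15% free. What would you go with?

I'd use the CE with fluorescence. It physically separates free plasmid from particles, needs only a few microlitres, and measures the free fraction directly, which matters at 5–15%.

Start with suppressed electroosmotic flow and reversed polarity. In bare silica under normal polarity with pressure, which suits free mRNA, plasmid can run together with the stained particles because their mobilities are similar. Rinse a 50 µm capillary, about 40 cm long, with a dynamic neutral coating and fill with 25 mM Tris, pH 8. Inject at 0.5 psi for 5 seconds, then apply about −10 kV with 0.6 psi forward pressure. Free DNA should arrive well ahead of the particles, though your plasmid and lipids may need a different voltage to pressure ratio.

Leave out sieving polymer and detergent. Use a dye that suits your laser, such as SYBR Green or Gold at 1:10,000 for 488 nm, in both samples and running buffer. Dilute samples in TE to roughly 2 to 5 µg/mL total DNA.

Calibrate with your own plasmid from about 0.05 to 2 µg/mL, since topology affects staining. Get total DNA from an aliquot lysed with 0.5% Triton X-100 and diluted into range, using standards with matching detergent. If Triton disturbs the peak, try 10–50% propanol for ten minutes, at a level where release plateaus. Don't take the percentage from the two peak areas, because encapsulated DNA stains poorly.

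Spend the first week on separation and the second on controls, leaving the third for triplicates. Spike in plasmid equal to 5% and 10% of the total, aiming for 80–120% recovery in the early peak, check that two dilutions agree, and show that DNase removes the free peak. Develop on a spare batch and reserve about 50 µL of each real one. CE may read below the plate assay, which also counts accessible DNA on the particles.

If you have no separation after a week, run intact and lysed particles on a 0.8% agarose gel beside plasmid standards. It's only semiquantitative, but cheap and often enough for a reviewer. If they object to dyes altogether, anion exchange HPLC at 260 nm is better, provided you can borrow a column. I'd skip DNase protection qPCR, which struggles to distinguish 85% from 95% protected, and ultracentrifugation, since LNPs pellet poorly.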